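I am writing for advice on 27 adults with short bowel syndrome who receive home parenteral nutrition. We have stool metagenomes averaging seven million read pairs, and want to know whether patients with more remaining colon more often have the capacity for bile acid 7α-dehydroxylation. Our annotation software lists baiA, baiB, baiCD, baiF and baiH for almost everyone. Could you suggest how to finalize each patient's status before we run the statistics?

Please hold off on counting those patients as carriers. That same set can appear when secondary bile acids are nearly absent, probably because other bacteria encode similar enzymes. Reclassify everyone around baiE.

1. Realign to all eight Bai proteins plus decoy homologs. Represent Oscillospiraceae (CAG:103, UBA11811), Clostridium scindens, Eubacterium sp. c-25 and Dorea sp. AM58-8, or your negatives will be unreliable.
2. Begin with two independent fragments per gene, each matching at 80% over 30 residues. Dropping that bar invites stray baiE-like genes from outside complete operons.
3. Look over the per-gene results. Accept patients with baiE and either baiG or baiI, expecting your original five alongside. Those without any of the three are negative.
4. Review the remainder by hand, deferring to baiE. Production is possible without baiG or baiI.
5. Word negatives cautiously. At your depth, a carrier at 0.1% yields only about one baiE fragment.

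Support for this scheme is still slim, so confirm in a subset that positives have substantial deoxycholic and lithocholic acids. Unconjugated primary bile acids show only bile salt hydrolase activity.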